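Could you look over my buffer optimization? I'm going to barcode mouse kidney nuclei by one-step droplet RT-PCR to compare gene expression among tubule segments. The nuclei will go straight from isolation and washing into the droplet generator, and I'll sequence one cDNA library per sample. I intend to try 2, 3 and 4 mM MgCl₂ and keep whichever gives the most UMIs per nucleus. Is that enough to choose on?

Yes, choose on the RNA.

Tuning magnesium this way causes trouble when nuclei have first been tagmented for a paired ATAC library. There, moving from 2 to 4 mM improves RNA yield while lowering the fraction of ATAC reads in peaks, and decoy DNA and an adapter-blocking oligonucleotide are added to protect it. Your nuclei go directly from washing into droplets. They carry no Tn5 or Tn5 adapters, and there is no ATAC library to protect, so you don't need those additives.

Divide one nuclear preparation among your three concentrations, preferably in duplicate. Keep nuclear loading, reverse transcription time and PCR cycling identical, and calculate magnesium as the final concentration in the droplet. Compare UMIs at the same number of reads per nucleus so that a more deeply sequenced library has no advantage. As in any expression pilot, check that the expected tubule populations appear.

Then take the concentration with the best reproducible UMI yield and use it for all the kidneys.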